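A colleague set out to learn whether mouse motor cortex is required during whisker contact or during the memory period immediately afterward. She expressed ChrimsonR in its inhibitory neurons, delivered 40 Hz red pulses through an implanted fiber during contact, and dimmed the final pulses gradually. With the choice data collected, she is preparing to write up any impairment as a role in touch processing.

That interpretation needs a recovery measurement. Rapid trains can keep cortex quiet beyond light offset, so errors could originate in the memory period. Dimming targets rebound and may leave this problem intact. She should record awake, expression-matched mice at 5, 10, 20 and 40 Hz, then repeat the behavior at the slowest rate that nearly abolishes firing and releases it promptly. About 10 Hz, with 2 ms pulses at 2 mW, can be enough, although that figure is provisional until her own recordings confirm it.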